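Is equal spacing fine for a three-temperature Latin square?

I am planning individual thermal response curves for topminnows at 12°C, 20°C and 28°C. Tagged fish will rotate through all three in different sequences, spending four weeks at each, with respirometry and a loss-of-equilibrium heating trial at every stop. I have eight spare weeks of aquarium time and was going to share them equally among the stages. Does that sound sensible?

For individual curves, I would send every fish upward through 12°C, 20°C and 28°C, with constant-temperature controls tested alongside to detect time and retesting effects.

A Latin square balances position in the schedule, but cannot cancel an aftereffect that runs in one direction. Warm acclimation and heat trials can leave tolerance about a degree high, and metabolism low, a month into cold housing. Cold history appears to leave little mark on warm readings. The cold end of each curve would depend on that fish's route.

If rotation is essential, spend your spare weeks after the downward moves, starting with six to eight weeks per cooled stage. Test fresh spare fish with matching histories at intervals until values settle. Always do respirometry before heating.

In the analysis, contrast sequences separately at each temperature, with confidence intervals, and compare individuals within a sequence. If previously warmed fish differ only in the cold, take the mean curve from first-stage data.

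This advice extrapolates from one killifish species at two temperatures, so the plateau check matters.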